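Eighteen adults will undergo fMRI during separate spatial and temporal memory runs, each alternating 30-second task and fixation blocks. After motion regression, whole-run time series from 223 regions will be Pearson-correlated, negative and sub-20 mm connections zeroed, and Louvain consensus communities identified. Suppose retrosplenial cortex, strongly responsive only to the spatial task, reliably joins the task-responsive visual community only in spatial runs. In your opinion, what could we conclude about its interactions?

Let's follow retrosplenial cortex through a spatial run. The task starts, its neurons become active, and about six seconds later its BOLD signal has climbed. After 30 seconds, fixation begins, the memory demand ends, and the signal falls back. Visual cortex rises and falls on the same schedule. Half of what we record is therefore outside the state we care about, and our correlation includes every switch between states.

In a temporal run, visual cortex still follows that cycle, but retrosplenial cortex barely responds. Even if the two never influenced each other, we would expect them to correlate more in spatial runs.

Is that enough to move a region between communities? As a rough example, if the block cycle explains half the variance in each region, we get a correlation of 0.5 with completely independent remaining fluctuations. Even a quarter gives 0.25, against about zero when one region doesn't respond. Repeated across many visual regions, that could easily change the Louvain assignment. Motion regression leaves most of this response intact, and these positive, mostly longer-range connections survive both zeroing rules. Reliability doesn't help us either, because everyone experiences the same block cycle.

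So we can conclude that retrosplenial cortex shares a time course with visual regions during spatial runs, most likely through coactivation. We can't conclude that its interactions changed, although they might have. To test that, we would remove each region's mean block response with a flexible model, such as a finite impulse response model, then compare residual correlations and communities within task periods, allowing for hemodynamic lag. Alternatively, we could use a psychophysiological interaction model that includes the task responses. A surviving difference would support task-dependent coupling, though it would not establish direct or directional communication.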